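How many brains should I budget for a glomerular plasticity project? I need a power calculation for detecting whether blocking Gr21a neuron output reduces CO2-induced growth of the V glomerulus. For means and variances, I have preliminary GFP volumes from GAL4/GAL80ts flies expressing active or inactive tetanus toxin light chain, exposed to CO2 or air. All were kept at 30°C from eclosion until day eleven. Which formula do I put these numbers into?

Get new preliminary numbers before using any formula. Active toxin can damage olfactory axons, and eleven hot days beginning at eclosion combine a susceptible age with a large dose. Injury could hide growth and alter the variance, so you might power the project to detect damage. The inactive construct offers no protection against that mistake, since it lacks both the blocking and the damaging activity.

1. Raise fresh flies at 17°C and hold the adults there for about eight days. The wait matters because older adults tolerate the toxin better.
2. Induce at 27.5°C to keep expression modest. Allow about four days, deliver CO2 or air within them, and dissect near day 12. Give the inactive line the same treatment.
3. Try a few neighboring ages, temperatures and durations. Have someone unaware of the groups look for beading, breaks and axon loss in the membrane GFP signal. If these appear, go older, cooler or shorter.
4. Check that CO2 responses in projection neurons are blocked, and adopt the gentlest schedule that achieves this. The suggested settings rest on experience with a single receptor neuron class and do not guarantee intact axons or complete silencing.
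5. Measure volumes, and divide each by the median of the air group of that genotype. Estimate the standard deviation, s, using one value per fly.
6. Choose d, the smallest difference in fractional growth between genotypes that you care about. With four equal groups of similar variance, 80% power and a two-sided 5% test of the interaction, you need approximately n = 32 × (s/d)² flies per group.

Add some spare flies for failed dissections. Also state in your proposal that the design concerns mature adults, as it cannot test an effect limited to the first days after eclosion.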